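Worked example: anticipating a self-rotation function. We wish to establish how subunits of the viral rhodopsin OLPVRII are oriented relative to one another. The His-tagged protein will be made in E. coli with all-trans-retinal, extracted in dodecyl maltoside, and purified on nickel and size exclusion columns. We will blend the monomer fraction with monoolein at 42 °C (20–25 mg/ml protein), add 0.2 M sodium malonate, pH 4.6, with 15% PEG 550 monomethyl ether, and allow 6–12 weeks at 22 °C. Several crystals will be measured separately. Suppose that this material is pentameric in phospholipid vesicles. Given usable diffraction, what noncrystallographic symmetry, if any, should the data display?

A self-rotation function compares the Patterson function with rotated copies of itself, giving peaks at rotations that superimpose subunits. Five subunits inserted the same way up in a closed membrane ring are related by successive turns of 72°, so the prediction depends on whether that ring is present in the crystal.

Starting with the monomer fraction does not prevent this. Size exclusion reports the state in dodecyl maltoside, which can loosen contacts between subunits. On mixing with monoolein, the detergent is diluted into the lipid and the protein enters a continuous bilayer, where it is concentrated, free to diffuse and given weeks to reassemble.

Could crystallization impose a different oligomer? Lattice contacts or the acidic precipitant would have to outweigh the interfaces that hold the pentamer together in vesicles. Packing contacts are generally small and weak compared with those between adjoining transmembrane helix bundles, and these crystals grow from a bilayer, the kind of environment in which the protein forms pentamers. Low pH can alter some rhodopsin assemblies, but nothing given points to a competing form here. The reasonable expectation is that the lattice is built from intact rings.

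A periodic lattice cannot have a crystallographic fivefold axis, so the ring's symmetry must be noncrystallographic, with at least five subunits in the asymmetric unit. Crystals grown in monoolein usually consist of stacked membrane layers, placing the ring axis roughly perpendicular to those layers. Separate crystals of the same form should give the same axis direction relative to the cell, along with any copies generated by crystal symmetry.

**The data should display fivefold noncrystallographic symmetry (C5), with self-rotation peaks at κ = 72° and 144° about the same axis.**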